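An anatomist who traces one of two classes of cortical neuron might assume that every unlabelled cell belongs to the other. But small tracer injections miss the earliest-born neurons, and misfiling them can reverse the classes' apparent birth order. Any method can mislead when its misses are read as biology.

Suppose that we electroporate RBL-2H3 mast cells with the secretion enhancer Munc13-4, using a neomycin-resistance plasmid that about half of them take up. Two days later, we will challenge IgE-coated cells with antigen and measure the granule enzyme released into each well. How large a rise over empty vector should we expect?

Again, cells that the method never reached are being counted as though it had, and in a pooled measurement their ordinary behaviour dilutes the change. Plasmid-free cells are our untraced neurons. Expect about half the true rise, perhaps so little that a real enhancer seems inert.

An anatomist can list doubtful cells separately, but enzyme in a shared liquid cannot be sorted by source. Fortunately, antibiotic selection needn't take the week associated with stable lines. In these cells, a day of G418 can leave nearly 90% expressing the plasmid and make the enhancement plain. Start with double the cells, rest them for 24 hours, and give both groups 0.6 mg/ml until hour 48. Then wash and compare equal numbers of living cells.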